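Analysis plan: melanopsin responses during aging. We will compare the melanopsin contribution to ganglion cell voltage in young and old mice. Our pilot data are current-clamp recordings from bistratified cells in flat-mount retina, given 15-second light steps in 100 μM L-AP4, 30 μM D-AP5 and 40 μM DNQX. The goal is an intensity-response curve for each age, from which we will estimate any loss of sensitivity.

Curves will be fitted only to recordings made after adding 1 μM ACET, a GluK1 kainate antagonist. The pilot cocktail can spare OFF input, producing sustained hyperpolarization and offset bursts, and that hyperpolarization could masquerade as weaker melanopsin drive. ACET should largely remove it. Because laboratories report mixed results, we will check each cell before and after ACET, subtracting baseline from the lower voltage envelope of the final five seconds and inspecting offset separately. Time-matched controls will test for slow drug wash-in. Population spiking can miss this leakage and will not establish blockade.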